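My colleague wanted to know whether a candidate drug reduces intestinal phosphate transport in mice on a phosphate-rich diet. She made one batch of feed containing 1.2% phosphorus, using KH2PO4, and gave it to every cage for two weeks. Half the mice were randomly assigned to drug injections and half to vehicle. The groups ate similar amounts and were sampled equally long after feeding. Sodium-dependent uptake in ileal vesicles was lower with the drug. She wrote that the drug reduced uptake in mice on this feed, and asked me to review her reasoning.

Dihydrogen phosphate delivers acid along with phosphorus, since about 80% of it releases a proton at blood pH. When one group receives much more of this salt than another, the groups differ in acidity as well as phosphate, and a chloride salt control does not close that gap. Such comparisons call for a blend of monobasic and dibasic salts, adjusted until the finished diets have the same pH.

Your colleague, however, fed every mouse from one batch, and the groups ate similar amounts. They therefore received essentially the same phosphate, potassium and acid. The feed cannot account for the difference between them, and her routine comparison is the right one. She can finish it as follows.

1. Subtract uptake without sodium from uptake with sodium for each vesicle preparation, and express the difference per milligram of protein at the same incubation time.

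2. Average the technical replicates so that each independent preparation contributes one value.

3. Compare drug with vehicle, accounting for shared cages or assay days, and give the difference with a confidence interval.

4. State the salt, phosphorus content, feeding schedule, food intake and interval before sampling in the methods.

5. Keep the conclusion to transport across the brush-border membrane under these feeding conditions. Vesicles do not measure absorption between cells, and a transporter blot would not replace her uptake measurement.

She needs no new diet or extra control for this claim. That would change if she later added a low-phosphate group and asked what phosphate itself does. The rise in intestinal uptake associated with acidic high-phosphate feeds has not been reproduced with pH-matched feeds, although the evidence is limited and differs between laboratories. She could check it then by running both high-phosphate formulations beside the low-phosphate one, with cations controlled. Her present conclusion can go forward as written.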